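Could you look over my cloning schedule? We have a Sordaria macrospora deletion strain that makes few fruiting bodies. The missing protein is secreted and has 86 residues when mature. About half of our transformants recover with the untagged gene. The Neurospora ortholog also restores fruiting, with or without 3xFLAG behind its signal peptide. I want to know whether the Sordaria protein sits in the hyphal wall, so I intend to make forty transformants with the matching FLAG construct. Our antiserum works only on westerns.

Spread that effort across several constructs. FLAG could abolish the Sordaria protein's activity despite sparing the Neurospora one, because shared function does not guarantee shared tolerance of an insertion. All forty transformants would then fail together.

1. Build your planned fusion, a single Strep version and a C-terminal version. Maintain the tagged Neurospora strain.
2. Start with five transformants each. With p = 0.5 rescuing, ln(0.05)/ln(1 − p) rounds up to five, giving at least a 95% chance of a rescuer if the fusion is fully active.
3. Count fruiting bodies beside wild type, the deletion and the untagged complement, and check secretion and size by western. Wall staining cannot establish activity.
4. Expand whatever rescues. Abandon a design when several transformants secrete intact protein without recovering.
5. Should every Sordaria fusion fail, image the Neurospora fusion and report it as a surrogate.
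6. Either way, use your antiserum on wall, medium and intracellular fractions of wild type, with compartment markers and a cytosolic control for broken hyphae.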